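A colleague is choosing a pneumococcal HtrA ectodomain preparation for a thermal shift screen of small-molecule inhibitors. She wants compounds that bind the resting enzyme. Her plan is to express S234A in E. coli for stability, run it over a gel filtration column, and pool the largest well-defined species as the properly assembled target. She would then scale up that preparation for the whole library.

This plan would select a hexamer that the resting wild type doesn't show. S234A yields hexamer and monomer without added substrate, whereas the active ectodomain is a monomer, lacking even the usual HtrA trimer. Hits could therefore depend on contacts peculiar to the mutant. Before scaling up, she should run intact, active wild type and S234A on one calibrated column in screening buffer, at equal loads spanning the assay concentration. The wild type defines the resting target, and unless the profiles agree under those conditions, she should screen the wild type.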